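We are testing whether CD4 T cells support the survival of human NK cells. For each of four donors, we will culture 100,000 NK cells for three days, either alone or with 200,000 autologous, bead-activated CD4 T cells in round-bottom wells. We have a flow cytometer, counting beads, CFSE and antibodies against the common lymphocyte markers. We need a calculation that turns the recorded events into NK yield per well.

Start with what happens in the well. NK cells touching activated T cells can acquire surface CD3 and stain dimly for CD4.

Suppose a well contains N living NK cells, and a fraction f crosses the CD3-negative boundary. A CD3−CD56+ gate returns S = N(1 − f). In NK-only wells, f is essentially zero, so:

Measured fold change = true fold change × (1 − f).

Since f can range from several percent to more than a third, a real benefit can disappear. Excluding CD4 can increase the loss, and the discarded cells probably include those that received help. Because f varies, no fixed correction works. You must measure N using an identity established before contact.

1. Label NK cells with CFSE before mixing, including the controls, and prepare T-only wells.
2. At harvest, disperse conjugates with EDTA and pipetting. Stain for viability, CD56, CD16, NKp46, CD3 and CD4, then gate live singlets tightly.
3. Select CFSE-positive cells, allowing for dilution by division, and confirm NK markers. Without dye, select CD56+ cells expressing NKp46 or CD16, since CD56 alone admits some T cells.
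4. Plot CD3 against CD4 last. Retain negative and dim events, excluding those as bright as T cells in that well. Events bright for both lineages suggest conjugates. Boundaries from NK-only or fluorescence-minus-one controls would recreate the loss.
5. In every condition, calculate N = inclusive events × counting beads added / counting beads acquired, assuming you stained the whole well.
6. Report f = 1 − S/N for each donor.

Evidence is limited, and CD4 transfer is inferred, so check your own cultures. If populations overlap, sort the CD3-dim cells, confirm single cells by microscopy, and compare their CD5, CD4 and CD40LG transcripts with those of T cells. Borrowed protein should bring little RNA.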